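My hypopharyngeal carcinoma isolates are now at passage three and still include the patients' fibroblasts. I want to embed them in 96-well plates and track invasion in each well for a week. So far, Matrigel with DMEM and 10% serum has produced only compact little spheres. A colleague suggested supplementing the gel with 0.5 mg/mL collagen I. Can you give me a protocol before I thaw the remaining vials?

The most useful change is to your medium. Keep the gel as pure Matrigel, because collagen activates the fibroblasts, which haul on its fibres and typically break down the gel in about five days. Even a modest addition cannot be assumed safe, and the resulting shrinkage would distort your measurements.

1. Prepare conditioned medium first. Take cancer-associated fibroblasts, preferably myofibroblastic ones at about passage four, to 80–90% confluence in DMEM/F12 plus 10% fetal bovine serum. Spin the collected medium, pass it through a 0.22 µm filter and keep one pooled stock at −80°C.

2. Make the feed from one part of that stock and one part complete Endothelial Cell Growth Medium 2, which contributes EGF, FGF2, IGF1 and VEGF. Simply cutting serum to 2.5% will not sustain the fibroblasts, and endothelial medium alone loses them during expansion on plastic.

3. Lay down 30 µL of 4 mg/mL Matrigel in each imaging well and leave it for two hours.

4. Overlay another 10 µL. While this is still liquid, inject 5 µL containing 5,000 cells into the middle. Keep them together, since scattered cells make small, slow structures.

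5. Add the feed once the gel has set. Replacing it every two or three days is a reasonable guess that has not been tested.

6. Image throughout the week. Measure area and complexity, defined as perimeter²/(4π × area). A circle scores one, and ragged outlines score higher.

7. Include untreated wells of every isolate to the end. Examine them for gel pulling away, particularly from day five, and for fibroblasts creeping over the plate floor.

8. Finish with E-cadherin and vimentin staining to establish that tumour cells and fibroblasts both remain. Cells carrying both markers suggest partial epithelial–mesenchymal transition and should stay out of the fibroblast count.

The supporting evidence is sparse and mostly qualitative, so try one vial first. Anything longer than a week needs its own validation.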